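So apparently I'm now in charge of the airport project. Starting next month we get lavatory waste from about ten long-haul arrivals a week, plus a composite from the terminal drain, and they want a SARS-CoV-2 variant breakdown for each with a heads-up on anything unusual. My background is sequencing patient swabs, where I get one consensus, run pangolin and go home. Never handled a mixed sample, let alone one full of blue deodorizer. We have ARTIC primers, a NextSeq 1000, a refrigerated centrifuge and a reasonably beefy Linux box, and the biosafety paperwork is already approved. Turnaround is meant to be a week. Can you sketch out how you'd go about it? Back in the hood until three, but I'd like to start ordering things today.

Keep ARTIC, add a concentration step, and replace pangolin with Freyja, which estimates lineage proportions.

1. Today, order Nanotrap Microbiome A particles with enhancement reagent, magnetic racks, MagMAX extraction kits, inhibitor removal columns, N1 RT-qPCR reagents and bovine coronavirus as a recovery control.

2. Request some deodorizer and pilot spiked waste, since it can impair recovery and PCR.

3. Spin out solids, concentrate 10 mL and extract. PEG precipitation is a cheaper, slower fallback.

4. Run qPCR neat and at 1:10 to reveal inhibition.

5. Sequence positives below about Ct 35 in duplicate with blanks, aiming for a million read pairs each. Weekly batches fit your turnaround.

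6. Flag new lineages or unexplained mutations found in both replicates. Aircraft reflect few infected passengers, so take trends from the terminal.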